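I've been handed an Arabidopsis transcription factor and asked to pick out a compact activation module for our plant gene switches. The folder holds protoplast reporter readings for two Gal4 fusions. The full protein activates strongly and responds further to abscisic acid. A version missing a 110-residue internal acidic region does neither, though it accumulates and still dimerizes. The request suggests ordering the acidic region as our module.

If I order that region today, I could be buying a piece that activates nothing. The real module might sit beside it, intact but disabled by such a big excision. Accumulation and dimerization tell me little about that. I don't know how often this happens, so I'll check here.

I need tagged Gal4 fusions shortened stepwise from each end, all from one splice form. If one works without the acidic region, that region isn't essential. I also need to walk through the region and both its borders in the full protein, removing about 15 residues at a time and skipping none. For each protoplast batch, I'll compute (mutant − empty vector)/(wild type − empty vector).

Should only a border prove necessary, and also work by itself, that becomes my candidate.

Could a small cut fool me too? Yes, by shortening a linker. I'll fill each damaging gap with the same number of shuffled or unrelated residues, then judge basal activation and hormone response individually. Anything restored probably needed just the distance.

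I'll order the smallest active fragment once it contains the required segment and I've checked whether it activates in normally unresponsive cells.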